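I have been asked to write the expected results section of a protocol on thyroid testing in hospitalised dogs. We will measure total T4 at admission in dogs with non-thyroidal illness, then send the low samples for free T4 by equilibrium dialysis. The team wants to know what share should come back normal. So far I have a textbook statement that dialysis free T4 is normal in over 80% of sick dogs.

I can't borrow that figure, because it is inflated by dogs with normal total T4, whose free T4 is nearly always normal. For euthyroid dogs with low total T4, I should write 41% to 97%. The evidence is limited, laboratories disagree for unknown reasons, and measurement conditions can shift the answer greatly. To check where we fall, I'll request our laboratory's results for this subgroup. I'll also schedule retesting after recovery, two to four weeks after discharge, since low free T4 during illness doesn't establish hypothyroidism.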